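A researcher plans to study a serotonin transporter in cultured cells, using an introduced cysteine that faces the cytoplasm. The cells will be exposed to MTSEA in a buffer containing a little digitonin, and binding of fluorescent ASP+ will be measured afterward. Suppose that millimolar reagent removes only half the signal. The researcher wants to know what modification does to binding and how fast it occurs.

Most people would first add more MTSEA and, seeing little change, decide that modified transporter keeps half its binding.

Question 1. Why is that conclusion unsafe?

Answer. It assumes that every transporter has been modified. When cells are poorly permeabilized, modification stays incomplete even with plenty of reagent. For Cys277 of rat SERT (S277C/X5C) in HeLa cells, 5 mM MTSEA removes roughly half of binding at 10–15 μg/mL digitonin, yet removes all of it at 25 μg/mL. The apparent resistance there belongs to unmodified protein, so partial inhibition should first be treated as a problem of access.

Question 2. How should the measurement be made?

Answer. Start with 25 μg/mL digitonin. Measure binding, because in the HeLa system this dose leaves almost no uptake but more than half the ASP+ binding signal. Incubate cells with the detergent and 1 μM to 5 mM MTSEA for five minutes at 22 °C. Wash, apply 10 μM ASP+ for five minutes, and wash rapidly three times. Image the membrane, excluding signal inside the cell. Subtract the background found with 10 μM fluoxetine, and express the result relative to MTSEA-free cells at the same digitonin dose.

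Test the parent construct without the cysteine in parallel. For Cys277, the parent is inhibited a few hundred times more slowly. Obtain rates from k = ln(2)/(t × IC50), using seconds and molar units, and compare them at a single detergent dose.

Question 3. When may a partial effect be accepted?

Answer. With a different position, transporter or cell line, or whenever inhibition stays partial, run full MTSEA curves at the current digitonin dose and two higher ones, keeping all the controls. Select the lowest dose that gives maximal inhibition while preserving specific binding. The researcher should accept a partial effect only after inhibition has leveled off with detergent as well as with reagent.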